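Mouse neutrophils, a kind of white blood cell, often have platelets stuck to them. Purification then yields fewer cells, probably because the clumps are removed with the unwanted material, and more donor mice are needed. A target can be thrown away because of the company it keeps.

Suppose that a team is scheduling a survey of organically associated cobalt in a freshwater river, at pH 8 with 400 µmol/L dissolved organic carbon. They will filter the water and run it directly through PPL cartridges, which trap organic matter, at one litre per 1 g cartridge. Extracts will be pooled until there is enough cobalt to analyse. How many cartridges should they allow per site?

Here too, a separation judges the target by its partner, so an unsuitable partner means loss. Cobalt corresponds to the neutrophil, and the organic molecule holding it to the platelet. At pH 8 most such molecules are charged and wash through, inflating the number of cartridges needed.

Platelets can be eliminated, but these partners must be kept, so the answer is to neutralise them. In fresh water, acidifying to pH 2 captures about four times the organic matter, outweighing the metal shaken loose. Cobalt yield roughly quadruples, so about a quarter as many cartridges should do. The team should bring the filtrate to pH 2 with trace-metal-grade hydrochloric acid, measure the yield from replicate pilot cartridges, and divide the cobalt required by that figure.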